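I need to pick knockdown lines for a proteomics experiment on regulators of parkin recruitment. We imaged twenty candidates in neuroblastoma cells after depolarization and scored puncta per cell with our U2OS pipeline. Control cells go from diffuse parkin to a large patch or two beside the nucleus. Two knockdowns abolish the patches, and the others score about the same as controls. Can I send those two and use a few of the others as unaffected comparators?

Rescore before calling any line unaffected. A partial defect can leave a smaller, fainter patch that still counts as one, so your comparators may include real regulators, however clean the controls look.

Using masks that retain whole patches, calculate each cell's total patch area and its mean patch fluorescence divided by that of the remaining cytoplasm. Record how many cells lack patches, assigning them zero area and no ratio. Add healthy lines with reproducibly lower values to your candidates, and choose comparators that match controls on both measures.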